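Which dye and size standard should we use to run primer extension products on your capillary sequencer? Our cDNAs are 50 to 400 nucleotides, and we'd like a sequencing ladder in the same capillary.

My default would be 6-FAM for the probing primer, a second dye such as VIC for the sequencing ladder, and GeneScan 600 LIZ as the size standard, which comfortably covers 50 to 400 nucleotides. This assumes an Applied Biosystems instrument calibrated for dye set G5. I can't tell which sequencer your samples will run on, so confirm the model and dye set with the operator before ordering primers.

GeneScan 500 LIZ also covers your range, although its 250 peak migrates anomalously and is usually excluded from sizing. If the instrument runs the four-dye set D, use 6-FAM, HEX or NED, and GeneScan 500 ROX. Beckman instruments need WellRED or compatible dyes and their own standards.

For the first run:

- Order the same primer sequence with each 5′ dye, HPLC purified.
- Make the ladder by extending the VIC primer on untreated RNA or a matching transcript with one dideoxynucleotide. One ladder is usually enough for alignment, and NED can carry a second.
- Combine the stopped probing and ladder reactions, hydrolyse the RNA with alkali, neutralise, and ethanol precipitate. Wash well with 70% ethanol, because salt suppresses injection.
- Dissolve in about 10 µL of Hi-Di formamide with 0.3 to 0.5 µL of standard, heat at 95 °C for 3 minutes, and chill.
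- Request fragment analysis, typically POP-7 on a 36 or 50 cm capillary, and ask for the raw .fsa files.

Run the treated and mock samples in separate capillaries, each with FAM and the same VIC ladder. That layout suits QuShape and keeps dye differences out of the subtraction. Assign positions from the sequencing ladder, since apparent LIZ sizes can be several nucleotides off, and remember that a modification stop is one nucleotide shorter than the corresponding dideoxy product.

Dyes also shift mobility, so run the same ladder with both dyes once to measure the offset. Try a few sample dilutions too, as saturated peaks bleed into other channels and mimic stops.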